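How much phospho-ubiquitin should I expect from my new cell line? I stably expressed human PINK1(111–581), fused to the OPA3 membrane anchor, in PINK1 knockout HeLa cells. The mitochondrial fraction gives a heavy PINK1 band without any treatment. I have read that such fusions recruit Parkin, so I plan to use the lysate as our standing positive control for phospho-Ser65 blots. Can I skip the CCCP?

Expect little or no signal, with or without CCCP. This fusion can be abundant without detectably phosphorylating ubiquitin or Parkin, probably because the anchor bypasses the TOM import complex. Better predictors of activity are delivery through TOM and an intact helix, beginning at Ile111, that packs against the C-terminal extension. You have kept the helix but changed the route.

Make your positive control from wild-type PINK1 cells given 10 µM CCCP for three hours. To test your fusion, run it beside wild type, kinase-inactive D384A and an HSP60 presequence fusion of 111–581, all at controlled expression, with vehicle or CCCP. Confirm depolarization by OPA1 cleavage. Blot separately for mitochondrial PINK1, phospho-Ser228 PINK1 and phospho-Ser65 ubiquitin, normalizing to a mitochondrial loading control and then to treated wild type. If the HSP60 version responds and yours does not, targeting is the likely cause.

Do run that check, because labs report mixed results and the negative evidence covers one anchor in one cell background. If you see a signal, titrate expression and compare phosphorylation with Parkin recruitment.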